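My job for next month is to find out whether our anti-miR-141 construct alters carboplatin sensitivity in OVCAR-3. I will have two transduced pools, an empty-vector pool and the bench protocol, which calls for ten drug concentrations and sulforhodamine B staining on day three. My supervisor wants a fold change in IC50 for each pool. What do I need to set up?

Day three alone would give me a false negative. Blocking miR-141 in OVCAR-3 produces more than 10-fold carboplatin resistance at 120 hours, with no sign of it at 72. Even a paclitaxel positive control would mislead me, since that shift appears early.

So I need duplicate plates for a 120-hour exposure, a few lower doses, and a density that lets untreated cells grow for five days. I will repeat the experiment independently, divide each pool's IC50 by the vector IC50 at each time, and hand over both fold changes, labeled by exposure and with confidence intervals.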